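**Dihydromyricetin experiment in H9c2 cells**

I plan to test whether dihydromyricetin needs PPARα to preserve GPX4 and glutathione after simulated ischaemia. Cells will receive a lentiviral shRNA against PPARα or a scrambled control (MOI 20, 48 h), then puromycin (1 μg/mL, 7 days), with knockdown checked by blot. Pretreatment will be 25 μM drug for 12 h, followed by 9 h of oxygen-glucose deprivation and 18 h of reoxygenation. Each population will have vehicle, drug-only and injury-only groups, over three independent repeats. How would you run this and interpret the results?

We need four groups in each population: vehicle, drug alone, injury alone and drug plus injury. Our question is whether the gap between those last two shrinks after knockdown.

Could the hairpin silence something else? Its seed sequence may repress many transcripts, usually by less than twofold, against perhaps 70–90% loss of PPARα, and the scrambled control cannot reveal that. To mislead us, those effects must specifically remove the drug response. That is possible, but less likely than an on-target effect if baseline health is preserved.

Next, does anything run out? Nine days of transduction and selection should comfortably exceed PPARα turnover, roughly hours. Glutathione also turns over in hours, so 18 hours of reoxygenation allows both depletion and resynthesis. Knockdown could nevertheless worsen injury until nothing is rescuable. If injury leaves roughly half of normal glutathione, we have room to measure protection; if it leaves 5%, we may not. Our injury-only groups will show which applies.

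So we run it as planned, with fresh drug, matched vehicle and equal seeding after selection. We measure viability, GPX4 and glutathione, normalising the latter two to protein, and test the drug-by-knockdown interaction among injured cells. Protection in scrambled cells that shrinks after knockdown supports a PPARα requirement, which a second hairpin or resistant rescue construct would confirm. Partial loss suggests a contribution or residual receptor. Unchanged protection despite strong knockdown argues against dependence. None of these outcomes alone shows direct binding to PPARα.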